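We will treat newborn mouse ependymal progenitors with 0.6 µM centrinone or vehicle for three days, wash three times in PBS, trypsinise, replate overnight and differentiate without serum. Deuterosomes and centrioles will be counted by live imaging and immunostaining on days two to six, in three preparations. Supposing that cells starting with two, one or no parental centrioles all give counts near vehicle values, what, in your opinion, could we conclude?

Let's first check whether three days gives us the cells we need. Centrinone blocks Plk4-dependent duplication but leaves existing centrioles intact, so depletion depends on division. At roughly one cycle per day, two centrioles end up shared among as many as eight descendants, leaving about three quarters with none. Slower cycling or arrest reduces that fraction, so we expect a useful mixture of all three classes.

Could leftover drug affect amplification? If each wash leaves roughly a tenth, 600 nM falls below 1 nM before trypsinisation and replating dilute it further. Intracellular drug clears more slowly, but inhibition is reversible and we have more than two days before counting. We are therefore watching amplification with Plk4 active again.

That recovery could also let empty cells rebuild centrioles beforehand. In cycling cells, this generally takes a cycle or more, whereas we allow only one night before serum withdrawal encourages arrest. Some may recover, but to mislead us they would have to make up much of our zero class. Live imaging lets us classify each cell as amplification begins, so cells that have already regained centrioles will not be scored as empty.

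We could conclude that parental centrioles are not required for these cultured cells to form deuterosomes and produce roughly normal numbers of centrioles, and that their starting number does not appreciably set the final count. They might still serve as preferred assembly sites when present. We could not conclude that Plk4 activity is dispensable, because we removed its inhibitor.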